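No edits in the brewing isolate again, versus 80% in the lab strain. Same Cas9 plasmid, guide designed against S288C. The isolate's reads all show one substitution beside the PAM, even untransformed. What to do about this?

Redesign the guide to match the isolate. The substitution is a natural variant, and a mismatch beside the PAM on the spacer side falls in the seed, where it can abolish cutting. Correct that base and order a second guide at a site shared by all copies. Check the donor arms against the isolate too.

Screen for leftover wild-type alleles after restreaking, because brewing strains are often polyploid.

If the substitution is actually on the other side of the PAM, outside the target, it is unlikely to explain this. In that case, or if matched guides fail, compare transformations with and without a guide, omitting donor. A large drop in colonies indicates cutting, so add more donor with longer arms. Similar counts suggest checking Cas9 and guide expression.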